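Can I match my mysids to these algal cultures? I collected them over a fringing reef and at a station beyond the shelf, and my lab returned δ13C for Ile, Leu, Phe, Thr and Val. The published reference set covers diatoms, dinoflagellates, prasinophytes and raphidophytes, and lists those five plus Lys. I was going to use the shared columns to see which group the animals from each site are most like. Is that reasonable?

Yes. Keeping only shared columns causes trouble when it removes an amino acid that a pair of sources depends on. For these algae that is isoleucine, without which diatoms and prasinophytes tend to merge. Your list includes it. You lack only lysine, which helps, but the four groups separate without it.

Centre both cultures and mysids by subtracting each sample's mean across your five, then leave out one centred column. Train a linear discriminant model on the cultures, report its cross-validated confusion matrix as usual, and classify your mysids by resemblance.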